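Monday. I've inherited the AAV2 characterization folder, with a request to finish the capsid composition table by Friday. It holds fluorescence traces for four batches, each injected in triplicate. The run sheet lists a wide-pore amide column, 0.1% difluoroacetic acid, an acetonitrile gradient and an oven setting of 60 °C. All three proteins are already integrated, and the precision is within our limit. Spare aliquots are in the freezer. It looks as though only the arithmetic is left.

Before I touch the spreadsheet, that oven setting needs attention. HILIC retention weakens with heat, and AAV2's VP1 and VP2 have little room between them. Some of the area labeled VP2 may really be VP1, leaving my VP1:VP2 ratios at perhaps half their well-resolved values. I could even name the wrong one as more abundant. Good precision only tells me that the boundary falls in the same place each time.

I'll thaw the spares and run them at 25 °C with a shallow gradient and extra time for elution. I'll also take one aliquot through 45 and 60 °C, because the cool setting has little validation behind it. A shrinking VP1, a growing VP2 and an unchanged total would point to overlap. I need to check recovery and blanks too.

Could the tryptophan correction rescue the old files? No, it only rescales whatever I integrated. Once the peaks are resolved, I'll divide each area by its protein's tryptophan count and normalize to 60, then request intact MS as a cross-check. Any batch still unresolved and unchecked on Friday gets one combined VP1 plus VP2 entry.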